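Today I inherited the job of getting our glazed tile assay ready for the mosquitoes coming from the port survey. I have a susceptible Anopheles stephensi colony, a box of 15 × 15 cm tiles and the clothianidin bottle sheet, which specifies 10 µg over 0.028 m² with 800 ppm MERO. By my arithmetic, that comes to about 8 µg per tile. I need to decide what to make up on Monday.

I should settle the MERO concentration first, starting at 2000 ppm, and then find the clothianidin dose from scratch. My arithmetic would be a fair guide with acetone alone. With insecticides that need MERO, tiles can be roughly 10–200 times less potent, so 8 µg would probably leave most of my susceptible colony alive.

Could I just add more MERO? It helps clothianidin far more on tiles than in bottles, but I should still expect about a tenfold gap. Changing it later would also mean redoing the curve.

Monday is therefore for MERO-only tiles. If the colony tolerates them, I will use that diluent for fivefold steps from 500 to about 0.006 mg/m², at 1.125 ml per tile. I will allow an hour for drying and half an hour for exposure, then read mortality at 24 hours. The midpoint may lie near 1 mg/m², but support for that is thin, so I need intermediate doses and separately coated batches reaching nearly complete kill.

Twice my fitted 99.9% lethal concentration will be the working dose. The port samples will run beside the colony, and standard bottles will supply anything I formally report.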